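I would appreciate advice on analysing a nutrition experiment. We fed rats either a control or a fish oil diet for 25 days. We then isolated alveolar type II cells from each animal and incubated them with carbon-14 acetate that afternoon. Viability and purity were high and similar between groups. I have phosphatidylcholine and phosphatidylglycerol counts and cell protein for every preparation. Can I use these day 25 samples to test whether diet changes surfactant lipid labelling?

Your cells were labelled on the day they were isolated, so the 25 days describe only the diet. Late sampling becomes misleading when monolayers such as A549 sit unpassaged for weeks and lose phosphatidylglycerol synthesis as they crowd and deteriorate. Your preparations had no such period in culture. Proceed with the ordinary analysis: divide each lipid's counts by cell protein, obtain one value per rat, and compare the diet groups, reporting the difference with its confidence interval. There is no need to move the endpoint.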